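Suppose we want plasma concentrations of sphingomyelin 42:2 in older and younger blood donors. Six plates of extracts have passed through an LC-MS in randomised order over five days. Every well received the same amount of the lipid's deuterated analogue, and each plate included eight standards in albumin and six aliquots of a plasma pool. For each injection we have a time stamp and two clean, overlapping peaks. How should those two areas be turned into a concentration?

Most people would divide one area by the other, fit the first set of standards, and apply that line everywhere. Writing out the signals shows what this assumes.

At time t, the analyte area is approximately g(t)C, where C is concentration and g is the response per unit. The internal standard area is h(t)S, where S is its fixed concentration. Dividing, and allowing a small intercept, gives

R = a + b(t)C, with b(t) = g(t)/[h(t)S].

Anything that scales g and h equally cancels. A single line assumes that everything does. In practice, b can change over days even for an exact labelled analogue, most often with sphingolipids. The cause and usual direction are unsettled.

Using a slope measured at time t₀, and neglecting changes in the intercept, we obtain

estimated C ≈ true C × b(t)/b(t₀).

A slope that has fallen by a fifth thus makes results a fifth too low. The first curve's r² contains no information about this factor. Pooling the curves merely replaces the denominator with another constant, so the time dependence survives. To bring the factor near one, we choose t₀ close to t, which gives the procedure.

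1. Fit each plate's standards separately to R = a + bC, weighting by 1/C.
2. For discovery work, keep fits with r² above 0.99 and at least six standards within 25% of nominal.
3. Assign every donor and pool injection to the retained curve nearest in time.
4. Invert that curve to get C = (R − a)/b. Subtracting a is appropriate because the albumin matrix contains no analyte.
5. Plot b and the pool's concentration against time, and compare the pool's coefficient of variation under one curve and under the nearest curves.

The pool's true concentration is constant, so it tests our approximation. Its corrected values should show neither a trend nor jumps between curves, with a coefficient of variation no greater than 25%.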